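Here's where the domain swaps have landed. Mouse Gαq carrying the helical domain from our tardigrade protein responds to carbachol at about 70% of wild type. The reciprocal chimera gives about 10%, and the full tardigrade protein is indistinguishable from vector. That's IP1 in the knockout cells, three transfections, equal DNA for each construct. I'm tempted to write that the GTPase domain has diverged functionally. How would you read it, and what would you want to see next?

I'd hold off on that sentence. The defect does track with the tardigrade GTPase domain, but equal DNA doesn't mean equal protein, and poor folding or expression in human cells would give the same pattern. For now, you can say that the tardigrade helical domain largely supports signalling in mouse Gαq, while the remainder does so poorly in this system.

Here is what I'd want next, in order:

1. Compare protein levels in total and membrane fractions, using an identical internal tag or a fully conserved epitope. Titrate mouse DNA down to match the weakest construct. If mouse still signals well at that level, abundance isn't the explanation.
2. Even if levels look fine, retest with Ric-8A and extra M3 receptor together. Nematode Gαq can stay silent with either alone, perhaps because folding and coupling both limit it. Results vary between labs, so check yours with neither, each and both, against matched controls lacking Gαq. If levels are low, also try 30 °C. Rescue would point to a working protein in a foreign host.
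3. Make the Q209L equivalents and measure basal IP1. Strong activity places the defect at receptor or Gβγ coupling, while silence suggests folding, targeting or PLCβ activation.
4. Swap the N-terminal helix and C-terminal tail separately. Both probably travelled with your GTPase domain, and either could explain the loss.

Run full carbachol curves too, since receptor reserve could be flattering the 70%, and check that the 10% is reliably above vector.

If the defect persists at matched membrane levels with both additions, you can claim divergent compatibility with mammalian partners. Testing with a tardigrade receptor would help show whether it goes further.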